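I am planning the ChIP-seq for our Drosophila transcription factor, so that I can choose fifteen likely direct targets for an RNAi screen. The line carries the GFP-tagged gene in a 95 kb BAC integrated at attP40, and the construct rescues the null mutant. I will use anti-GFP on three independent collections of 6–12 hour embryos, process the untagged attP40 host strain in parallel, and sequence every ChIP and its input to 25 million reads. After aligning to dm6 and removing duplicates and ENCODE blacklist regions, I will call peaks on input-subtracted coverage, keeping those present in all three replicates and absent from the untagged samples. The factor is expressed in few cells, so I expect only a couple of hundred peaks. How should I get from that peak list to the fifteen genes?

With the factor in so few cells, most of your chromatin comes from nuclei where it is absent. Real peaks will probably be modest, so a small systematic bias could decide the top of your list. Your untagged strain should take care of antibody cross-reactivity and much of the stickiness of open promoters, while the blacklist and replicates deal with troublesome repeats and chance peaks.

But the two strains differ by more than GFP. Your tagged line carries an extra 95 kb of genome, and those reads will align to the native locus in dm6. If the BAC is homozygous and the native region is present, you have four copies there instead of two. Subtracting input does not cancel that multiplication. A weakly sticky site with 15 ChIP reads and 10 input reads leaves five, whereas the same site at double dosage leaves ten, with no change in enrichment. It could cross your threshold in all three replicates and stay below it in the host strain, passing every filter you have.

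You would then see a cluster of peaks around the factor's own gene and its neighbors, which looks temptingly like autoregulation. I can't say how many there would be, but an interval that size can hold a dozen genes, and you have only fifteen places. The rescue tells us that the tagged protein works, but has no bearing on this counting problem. What would persuade me that one of those peaks was real? Dividing by the matched input cancels dosage in principle, but ratios from so few reads are noisy, and these are the same reads that got the peak selected. A false target would cost you a place in the screen, so I would want evidence that extra DNA cannot create, such as the factor's binding sequence under a distinct summit.

So find the BAC's ends in dm6 and set aside every peak between them, including any at the factor's own gene. Derive the motif from the remaining peaks, and restore a BAC peak only if it has a strong match near its summit, of a quality that is rare in random windows from that interval. Leave the others unresolved, accepting that you may lose a real site. Then rank the accepted peaks by fold enrichment over input relative to the untagged strain, assign them to genes, and take the top fifteen expressed in your factor's cells at 6 to 12 hours.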